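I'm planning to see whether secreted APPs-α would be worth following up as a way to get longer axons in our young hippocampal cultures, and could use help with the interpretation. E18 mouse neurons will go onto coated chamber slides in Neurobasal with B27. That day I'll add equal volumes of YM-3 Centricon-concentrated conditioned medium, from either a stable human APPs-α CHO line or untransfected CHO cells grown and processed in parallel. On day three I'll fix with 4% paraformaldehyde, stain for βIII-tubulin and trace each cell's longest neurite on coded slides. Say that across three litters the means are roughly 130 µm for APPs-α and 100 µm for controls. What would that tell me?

A YM-3 membrane retains molecules above roughly 3 kDa, so it concentrates APPs-α along with nearly every other protein in the CHO medium. Some of those could affect neurite growth, but your control comes from untransfected CHO cells grown, concentrated and added in the same way, so both groups receive largely the same background. To mislead you, the stable line would need an unrelated difference in secretion big enough to add 30% to neurite length in neurons already supported by B27. That is possible, but the overexpressed protein is much the likelier cause, and any help from shared proteins would not make it less worth pursuing.

If the increase appears in each litter, your result would tell you that APPs-α-containing medium lengthens the longest neurite by about 30 µm, or 30%, and that APPs-α is worth following up. At day three that neurite is usually the developing axon, and coded slides protect the tracing from bias. Compare the paired litter means, with n = 3, and go ahead as planned.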